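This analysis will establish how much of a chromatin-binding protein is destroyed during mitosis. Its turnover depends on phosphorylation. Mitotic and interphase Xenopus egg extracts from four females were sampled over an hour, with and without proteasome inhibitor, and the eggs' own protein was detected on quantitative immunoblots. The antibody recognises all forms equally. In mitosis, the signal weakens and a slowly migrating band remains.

We will sum all bands at each time, divide by the starting sum, and compare rates and final levels with the interphase and inhibitor controls. A lingering upper band would need further checking if the substrate had been translated in reticulocyte lysate, whose kinases can give it a head start towards a protected, hyperphosphorylated state. This protein is endogenous and has never encountered that lysate. No phosphatase-treated comparison is needed, and the remaining band will be counted as protein that survived in the extract.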